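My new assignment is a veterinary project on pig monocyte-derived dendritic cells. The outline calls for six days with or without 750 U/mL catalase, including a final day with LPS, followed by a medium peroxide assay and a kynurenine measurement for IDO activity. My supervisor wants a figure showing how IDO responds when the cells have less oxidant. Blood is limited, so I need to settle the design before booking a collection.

A quick figure would label the catalase group "low oxidant" on the strength of the medium alone, and that label could be backwards for the cells. In the human equivalent, a week at 1000 U/mL with LPS maturation leaves medium H₂O₂ down by around a third and the intracellular oxidant signal up by around 60%. Those oxidants affect the phenotype, since suppressing them with MitoQ or diphenyleneiodonium (DPI) raises CD86.

I have a different species, dose and schedule, so I should look for the rise before spending blood on inhibitors.

First, I'll divide each pig's monocytes among no enzyme, catalase and inactivated catalase. I'll also have the stock tested for endotoxin, which can itself affect IDO.

Second, on day 6 I'll use each supernatant for Amplex and kynurenine assays, then run the cells from that well through the cytometer with CellROX and a viability stain. I'll normalize kynurenine to live cell number and express everything relative to the same animal's untreated culture. The CellROX axis will read "oxidant signal", as the probe can't tell me that it is seeing H₂O₂.

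Third, if the signal goes up consistently, I'll set up six conditions: catalase present or absent, each with vehicle, 20 nM MitoQ or 10 µM DPI. I'll repeat all the readings, watching survival closely because dying cells could mimic reduced IDO activity. Should a compound lower the signal and counter catalase's effect on kynurenine in healthy cells, I'll count intracellular oxidants as a contributor. DPI won't tell me their origin, since it hits mitochondrial flavoproteins as well as NADPH oxidase.

Fourth, I'll substitute 250 U/mL glutathione peroxidase to see whether another scavenger moves IDO the same way.

I'll book enough blood for the first two steps and let the cellular reading decide whether to book more.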